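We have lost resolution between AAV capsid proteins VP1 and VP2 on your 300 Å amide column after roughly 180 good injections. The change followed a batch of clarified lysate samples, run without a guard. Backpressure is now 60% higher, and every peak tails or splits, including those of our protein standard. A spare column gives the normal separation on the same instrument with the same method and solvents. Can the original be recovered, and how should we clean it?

Possibly. Lysate has most likely fouled the inlet frit and packing. Check the care sheet for solvent limits and whether backflushing is allowed, then:

1. Disconnect the detector and run to waste at a quarter of normal flow, reversed if permitted.
2. Flush with 20 column volumes of 50:50 acetonitrile and water.
3. Wash with 30 volumes of 90% water, 10% acetonitrile and 0.1% TFA at 60 °C.
4. Restore the normal direction, run three blank gradients, equilibrate and test your protein standard.

If pressure and peak shape improve, repeat once. Persistent high pressure suggests a lasting blockage, while splitting at normal pressure suggests a void. Either means replacement.

Before running lysate on the spare, fit a guard and use affinity cleanup, because even filtered lysate precipitates in acetonitrile.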